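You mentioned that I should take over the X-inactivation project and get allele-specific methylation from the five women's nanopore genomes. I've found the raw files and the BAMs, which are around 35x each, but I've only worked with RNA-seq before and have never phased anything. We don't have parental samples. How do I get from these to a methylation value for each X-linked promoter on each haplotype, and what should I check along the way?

Long reads let you phase without parents. Try one sample first:

1. Check the BAM for MM and ML methylation tags. If absent, basecall again with Dorado's CpG modification model and align to GRCh38.
2. Call variants with Clair3, matching its model to your basecaller.
3. Run WhatsHap phase, then haplotag. Check block lengths and the fraction of reads tagged.
4. Run modkit pileup per haplotype, combining CpG strands and using one confidence threshold for both.
5. Divide methylated by valid calls across each promoter island, requiring about ten reads per haplotype. Check failed calls (Nfail) per site and flag promoters with heavy losses, since confidence filtering can remove well-covered island CpGs and may inflate methylation on the active X.

Haplotype labels are arbitrary between phase blocks, so don't pool them across chromosome X. Also, women with balanced inactivation show intermediate methylation on both haplotypes, so estimate skew before calling escape, where both are low. Check an imprinted locus such as SNRPN for clean separation.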